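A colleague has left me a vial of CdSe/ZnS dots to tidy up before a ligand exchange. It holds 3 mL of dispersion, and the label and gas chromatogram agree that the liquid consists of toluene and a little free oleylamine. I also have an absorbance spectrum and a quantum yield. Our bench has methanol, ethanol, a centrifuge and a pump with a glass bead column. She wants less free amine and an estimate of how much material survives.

I should decide first how the dots will be collected. Adding an antisolvent causes trouble when someone tries to catch dots from octadecene crude on silanized beads. There, an oil film does the holding, and ethanol removes oil while making flocs that won't attach. The remedy is to load under methanol, which leaves the oil as its own phase.

This vial contains toluene, though, and toluene mixes completely with methanol. The small amount of amine will dissolve too. There is no oil phase to preserve, so the column offers me nothing. Ordinary precipitation and centrifugation suit this sample, and a pellet forms whether or not the flocs would stick to beads.

1. I'll note the exact starting volume and confirm the first-exciton absorbance on a measured dilution.
2. In the hood, I'll transfer the dispersion to a solvent-resistant tube and add methanol gradually until the cloudiness persists. I'll avoid a large excess, since harsh washing can strip bound ligands.
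3. I'll balance the tube and spin until the liquid is clear.
4. I'll hold the supernatant under the UV lamp. If it still shows the dots' color strongly, I'll add more methanol and spin again. Otherwise, I'll pour it off and save it until the analysis is done.
5. I'll take up the damp pellet in a measured volume of fresh toluene and make sure there is no haze.
6. I'll calculate recovery as final absorbance times final volume, divided by starting absorbance times starting volume, correcting both readings for dilution.
7. I'll rerun the chromatogram for oleylamine and remeasure the quantum yield.

If too much amine remains and the brightness has held, I'll do a second round. Then she can have the dots back with the recovery, amine level and quantum yield written on the sample sheet.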